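What does a strict definition leave out? Antibodies against the kinase Akt's target motif also bind partial matches, so researchers who count only perfect matches overlook sites that contribute to the band on their blot.

In computational drug screening, keeping only receptor models that hold a ligand in its crystal pose can eliminate the best model, possibly because an unusually shaped pocket suits other active compounds better. Both rules demand something that real positives can lack.

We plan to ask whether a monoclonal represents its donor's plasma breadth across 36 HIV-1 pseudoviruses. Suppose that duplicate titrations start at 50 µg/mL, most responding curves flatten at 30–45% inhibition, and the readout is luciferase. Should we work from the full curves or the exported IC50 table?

The table also imposes an entry requirement, and such requirements selectively erase atypical cases.

| Requirement | Real case lost |
|---|---|
| Perfect motif | Partly matching site |
| Crystal pose | Useful, unusual model |
| 50% inhibition | Partly neutralized virus |

The antibody would look narrow, and other specificities would get credit for the plasma.

Use the curves. An antibody can share the plasma's specificity without reaching an IC50 on most strains. Fit with the plateau free, and score the whole panel at absolute IC20, the concentration giving 20% inhibition. Check that an irrelevant antibody yields no IC20 and that weak antibodies stay narrow. Then compare with plasma ID50, the dilution that halves infection, looking for overlapping sensitive viruses and a strong negative rank correlation.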